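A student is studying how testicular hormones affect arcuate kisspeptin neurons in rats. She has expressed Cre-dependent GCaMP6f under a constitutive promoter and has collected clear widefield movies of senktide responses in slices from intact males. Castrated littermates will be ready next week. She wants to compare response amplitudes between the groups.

Question 1. Why might her existing settings fail?

In mouse slices, these neurons can be several times brighter at rest after gonadectomy, although indicator protein appears similar and baseline events are no more frequent. A constitutive promoter cannot guarantee equal brightness, because fluorescence also depends on calcium between events. Adding senktide to already bright tissue can saturate the camera and understate the response.

Question 2. Should she assume that rats behave likewise?

No. The evidence is limited to one mouse reporter line. She should image both groups at one nonsaturating setting and compare background-subtracted fluorescence between events, accounting for cells sharing slices and animals.

Question 3. How should she choose her recording conditions?

Above all, she should try her highest senktide dose in both groups and check the peaks for clipping. If no common setting works, she should fix exposure and gain, then vary illumination until baseline histograms match, initially keeping the 90th percentile below about 30% of full scale. She should log the power, since matching conceals any biological difference.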